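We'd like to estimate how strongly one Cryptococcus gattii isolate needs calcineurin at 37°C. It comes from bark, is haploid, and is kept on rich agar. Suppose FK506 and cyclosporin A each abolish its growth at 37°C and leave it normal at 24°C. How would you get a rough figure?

Both your probes must get inside the cell, and tests with a shared hurdle can stumble together. In a tolerant strain, both drugs can leave growth that deletion would reduce, and agar can make even the mutant look healthier than liquid does.

But that underestimate needs a weak drug response. Yours is complete, and normal growth at 24°C argues against general toxicity. In such sensitive strains, inhibitors can approximate deletion well.

Go ahead with the drugs. Spot fivefold dilutions on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A, for 48 hours at both temperatures. Each spot lost represents roughly another fivefold reduction. If all disappear, report at least the range your series covers.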